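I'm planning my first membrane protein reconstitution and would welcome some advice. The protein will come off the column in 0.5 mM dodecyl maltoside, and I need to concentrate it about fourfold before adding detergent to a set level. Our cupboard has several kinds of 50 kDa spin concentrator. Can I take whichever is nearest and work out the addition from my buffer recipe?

Choose the 50 kDa polyethersulfone Vivaspin, provided it retains your protein. Equal cutoffs do not mean equal detergent retention. Without protein, your buffer's detergent passes that device freely but roughly triples in a 50 kDa cellulose Amicon, so the recipe could mislead you severalfold.

Spin buffer alone at your intended starting concentration, fold concentration and temperature, and assay feed and retentate, for example by proton NMR. Confirm once with your sample, because protein carries bound detergent and may change retention. Then add only enough to bring the measured level to your target.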